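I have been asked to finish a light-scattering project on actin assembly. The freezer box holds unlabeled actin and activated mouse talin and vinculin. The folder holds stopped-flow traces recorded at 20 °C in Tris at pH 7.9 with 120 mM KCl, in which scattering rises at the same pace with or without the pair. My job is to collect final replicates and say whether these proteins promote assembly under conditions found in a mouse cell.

An assembly rate depends jointly on salt, temperature and pH, whichever detector records it. These runs impose the electrostatic screening of cellular salt without the help that actin gets from warmth and lower pH. More replicates could simply reproduce a false negative.

So I need a new main condition of 100 mM KCl, 37 °C and pH 7.0. Turning up the water bath would drop my Tris by about half a pH unit, so I'll make MOPS buffer and adjust it warm. Both syringes and the observation cell must reach temperature. I'll try 2 µM actin first and reduce it if the lag disappears. Then I'll run each protein and the pair, dividing maximum slopes by that of actin alone.

How would I recognize a dead preparation? I'll repeat the set at 25 mM KCl, pH 7.8 and 20 °C. Failure in both conditions would send me back to the proteins and their activation.

A warm positive won't establish activity at 120 mM, so I'll raise the salt afterward. I'll also need TIRF counts before calling it nucleation, and a profilin run before claiming cellular relevance.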